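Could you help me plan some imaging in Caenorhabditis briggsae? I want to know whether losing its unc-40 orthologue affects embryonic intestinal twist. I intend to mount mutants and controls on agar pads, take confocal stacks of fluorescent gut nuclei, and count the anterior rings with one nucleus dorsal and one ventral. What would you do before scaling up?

First check that nuclei report rotation in your embryos. In uncompressed C. elegans unc-40 mutants, anterior rings can have dorsal and ventral nuclei even though their membranes show defective rotation. That observation is only qualitative, and whether it carries over to C. briggsae, or to embryos compressed on pads, is an open question.

Add a membrane label and collect stacks from about 20 mutants and 20 controls. Use your intended mounting, at a stage when control rings have normally rotated. Score every ring blind, once by nuclei and separately by cell boundaries against the dorsal and ventral midlines in transverse projections. Pay most attention to rings that fail to rotate, since agreement in normal rings cannot show that nuclei detect failure.

Either way, follow left and right cells by gentle time-lapse imaging and record direction separately. When int2 turns fully in the C. elegans mutants, it usually goes the wrong way.

If the scores agree, including in failed rings, scale up with nuclei. If defective rings often have dorsal and ventral nuclei, use membranes.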